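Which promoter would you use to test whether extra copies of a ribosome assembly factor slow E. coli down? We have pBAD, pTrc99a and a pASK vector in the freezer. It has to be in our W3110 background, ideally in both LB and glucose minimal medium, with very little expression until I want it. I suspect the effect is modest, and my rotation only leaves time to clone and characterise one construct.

I'd use pASK, which is tightly repressed and induces in both media. pTrc99a leaks, while pBAD is repressed by glucose and W3110 consumes arabinose.

1. Choose a version without a secretion signal, and keep the native stop codon, since tags can disturb ribosome binding.
2. Try 0, 5, 20, 50 and 200 ng/mL anhydrotetracycline, protected from light, and check expression on a gel.
3. Run empty vector at every dose in both media, because inducing at inoculation can slow even this control and hide a modest effect. Try inducing at OD600 0.1, 0.25 and 0.5. You need several generations, so use the earliest point that leaves the control unaffected at a dose giving good expression.
4. Compare doubling times from at least four colonies each, diluting into warm medium with the same inducer dose to keep cultures exponential. Check that the control stays unaffected after dilution.

If the effect is marginal at 37 °C, try 25 °C, where ribosome assembly defects are often stronger.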